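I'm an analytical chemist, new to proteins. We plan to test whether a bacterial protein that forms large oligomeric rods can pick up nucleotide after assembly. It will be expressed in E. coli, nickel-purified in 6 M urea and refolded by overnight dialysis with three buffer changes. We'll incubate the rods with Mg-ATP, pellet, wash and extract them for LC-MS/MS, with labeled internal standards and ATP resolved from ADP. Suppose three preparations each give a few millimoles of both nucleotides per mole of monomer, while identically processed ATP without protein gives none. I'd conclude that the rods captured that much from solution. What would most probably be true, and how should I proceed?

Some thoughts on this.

A few millimoles per mole means only one nucleotide for every several hundred monomers. Labeled standards make the quantitation credible, and chromatographic separation excludes ATP fragmentation in the source as the origin of the ADP. The protein-free blank argues against precipitation or retention on the tube. It cannot account for liquid trapped in a pellet, though trapped solution should contain mostly ATP unless hydrolysis occurred.

That blank also omits another possible source of nucleotide, namely the protein preparation. It came from cells containing millimolar ATP along with ADP. Purification in 6 M urea seems as though it should release everything, but stable oligomers can retain structure at that concentration, and reassembly can enclose residual ligand. Dialysis removes free nucleotide efficiently but buried nucleotide poorly. Survival in well under one percent of subunits would explain the entire signal, and three preparations would reproduce the same carryover. Comparable amounts of ADP fit a cellular origin, although hydrolysis of added ATP could also produce them.

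The more probable reading is therefore that the rods already contained nucleotide from E. coli. This is not certain, but the proposed measurement cannot establish uptake after assembly.

Split each preparation and process one half with magnesium but no ATP. Incubate the other with ATP labeled with carbon-13 or nitrogen-15 in the adenosine portion, using a mass distinct from the internal standards so that both ATP and its ADP remain traceable. Similar unlabeled amounts in both halves would indicate carryover. Only labeled nucleotide that persists after the washes run clean should be counted as captured from solution.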